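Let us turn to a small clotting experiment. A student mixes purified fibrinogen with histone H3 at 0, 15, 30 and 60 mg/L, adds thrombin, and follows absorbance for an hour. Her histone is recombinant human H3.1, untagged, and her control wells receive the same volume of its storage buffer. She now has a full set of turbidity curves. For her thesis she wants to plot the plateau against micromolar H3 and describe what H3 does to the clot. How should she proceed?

Ordinarily you would divide the mass concentration by the molecular mass and credit the effect to the protein on the label. The flaw is that this assumes all the protein is H3, which can be badly wrong for the arginine-rich calf thymus fraction, type VIII-S. That powder is traditionally called H3, but you should expect mostly H4 and H2 variants, with only a little H3. The evidence comes from a single laboratory, so anyone using it should check their lot by LC-MS/MS and a gel, dose it by mass, and call it mixed core histones.

Now look at what our student put in her wells. It is recombinant H3.1. It was expressed from one gene and never extracted from thymus chromatin, so no other histones came along with it. She can do the ordinary calculation, and she has no histone mixture to analyze.

First, she takes the molecular mass, which is about 15.3 kDa for untagged H3.

Second, she divides each concentration in mg/L by 15.3 to get micromolar. Her three doses become 0.98, 1.96 and 3.92 µM.

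Third, she subtracts the appropriate blank from each curve, reads off the plateau, and compares it with the buffer control from the same run.

Fourth, she plots those plateaus against the molar doses, showing the spread among replicates, and records the variant, supplier and lot in her methods.

Finally, she words her conclusion to match the measurement. If the plateau rises with dose, she can write that H3 increases clot turbidity under her conditions. Should she want to add that the fibers are thicker, she would need electron microscopy, because absorbance alone does not settle that. But the axis can say micromolar H3, just as she planned.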